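Separating hearing from movement in ZENK maps

Song playback can make songbirds hop even in complete darkness, and hopping induces ZENK beside the song nuclei, so comparing song with silence can mislabel movement areas as auditory. Half or more of listeners may hop, though this rests on a passing observation of male zebra finches in one setup.

Hopping needs neither hearing nor vision to induce ZENK around the anterior song nuclei, lateral to HVC and RA, and in somatosensory areas and the cerebellum. Movement-induced expression also occurs in warblers, parrots, hummingbirds and doves, and probably in birds generally. How much playback provokes movement may well vary with species and setting. Whenever a stimulus changes movement and movement drives the marker, comparing stimulus with no stimulus cannot isolate sensation.

By default, film both groups under infrared and score movement before viewing sections. During normal waking hours, let birds settle in darkness for 2–3 hours, then play song for 30 minutes with the lights still off. Compare ZENK mRNA in awake, still listeners with that in still controls, analyzing movers separately. Still listeners keep the auditory induction and show no detectable increase in most movement areas. This approach costs animals and may select less responsive ones. A numerical stillness cutoff isn't established, so apply your own equally to both groups.

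Before committing extra animals, film about eight birds during matched 30-minute periods of silence and your playback, and count movements blind. If playback changes movement and a fraction p stay still, plan on about n/p birds to retain n. If birds move equally in both periods, match or adjust for movement.

Do not simply mask out all movement areas. Parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to both hearing and movement. To map movement itself, one workable recipe is 30 minutes in a wheel turning at about 20 rpm, in darkness without playback. The sound of the hops or the wheel activates auditory areas unless the birds are deafened.

Song versus silence correctly identifies NCM, caudal mesopallium and fields L1 and L3 as auditory. It needs no exclusions when video shows both groups equally awake, silent and still, and keeping movers is right when your question concerns the whole response to song, including behavior. Otherwise, call a region hearing-responsive when still listeners exceed still controls. If only movers do, add a movement-only group before assigning a function.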